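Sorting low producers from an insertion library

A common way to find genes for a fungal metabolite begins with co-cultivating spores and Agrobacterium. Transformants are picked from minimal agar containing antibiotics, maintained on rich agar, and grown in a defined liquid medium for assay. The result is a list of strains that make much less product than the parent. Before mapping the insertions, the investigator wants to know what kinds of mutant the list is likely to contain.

Include auxotrophs among the possibilities. Minimal selection plates can yield mutants unable to grow alone on that medium, possibly because untransformed hyphae and bacteria feed them, although that explanation is untested. Rich agar preserves these mutants, and the assay concentrates them because little growth means little product.

Their share of hits is f × p / h, where f is their library frequency, p their chance of scoring, and h the overall hit rate. If f were 0.1%, p near one and h 1%, they would form a tenth of the list.

To measure their share, purify each hit from a single spore on rich agar and confirm that it is free of bacteria. Spot equal numbers of washed spores, well apart and with a parent control, on rich, antibiotic-free selection and screening media. Compare diameter and density after a week. Good growth only on rich medium suggests auxotrophy, while weakness everywhere suggests a general defect. Try other carbon sources and ammonium to detect utilization and assimilation defects. Then add amino acids, vitamins and nucleobases, pooled and then singly, and check whether biomass and product both recover.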